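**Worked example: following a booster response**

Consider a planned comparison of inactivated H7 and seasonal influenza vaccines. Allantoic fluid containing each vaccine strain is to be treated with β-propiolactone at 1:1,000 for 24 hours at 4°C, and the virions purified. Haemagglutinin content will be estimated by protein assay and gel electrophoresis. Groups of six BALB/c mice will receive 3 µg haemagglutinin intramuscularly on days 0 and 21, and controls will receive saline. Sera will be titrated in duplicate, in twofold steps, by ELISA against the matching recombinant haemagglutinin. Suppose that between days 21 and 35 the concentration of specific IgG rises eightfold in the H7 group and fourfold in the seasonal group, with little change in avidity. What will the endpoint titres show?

With avidity steady, endpoint titre tracks specific IgG concentration, so we expect rises of three twofold steps for H7 and two for the seasonal vaccine.

Could virus surviving inactivation upset this? These β-propiolactone conditions are routine for influenza, and the virus replicates poorly in muscle. Even a surviving trace could only influence how much antibody the mice make, and that rise is already specified.

The expectation therefore holds. Between days 21 and 35, geometric mean titres will rise about eightfold for H7 and fourfold for the seasonal vaccine, with individual mice varying by a step or so. Saline controls will stay at background.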